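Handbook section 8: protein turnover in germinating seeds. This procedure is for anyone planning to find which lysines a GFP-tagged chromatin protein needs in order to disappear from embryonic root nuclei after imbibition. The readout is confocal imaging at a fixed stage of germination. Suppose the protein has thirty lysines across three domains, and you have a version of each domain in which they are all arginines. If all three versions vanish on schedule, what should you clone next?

Keep all thirty lysines as candidates and clone smaller mutants. The usual rule of subdividing only those blocks that stabilize a protein can discard the site you want. In Arabidopsis female spore mother cells, histone H1.1-RFP carrying a large folded-domain block is depleted like wild type, while one substitution from that block makes it persist. This is untested for seed proteins, so work on the assumption that it is possible.

1. Record each depleted block as unresolved. This matters most, because a domain crossed off now will never receive a single-site test.
2. Rank the lysines by ubiquitination evidence. Proteomics from seedlings or leaves is acceptable, since it only sets the order of testing.
3. Change about six leading candidates to arginine in one construct. Arginine keeps the positive charge but cannot accept ubiquitin. Small sets are worth making: persistent H1.1 stays persistent when a few tail substitutions are added.
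4. If the set stabilizes the protein, make one construct mutated at the suspected site alone and another at the remaining sites. The pair shows whether that site accounts for the effect. If the set is depleted, move to single sites or other small combinations.
5. Express every construct alongside wild type in the same system, and image when wild type is depleted. Score several independent lines blind, so that neither one insertion nor your expectations decide the result.
6. Sequence unexpected negatives, to establish that the plants carry what you intended.
7. For persistent mutants, compare localization and photobleaching recovery with wild type. This tests whether the mutant binds chromatin more tightly.
8. Report a stabilizing site as needed for normal removal. Imaging does not show that ubiquitin attaches there.

For the seed protein, order the six-site construct and the top-ranked single mutant now, and sow their lines beside wild type.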